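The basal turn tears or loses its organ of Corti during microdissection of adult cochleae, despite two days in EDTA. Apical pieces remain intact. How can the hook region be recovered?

The likeliest cause is residual mineral, because the dense basal bone decalcifies last. Press beside the round window with forceps. It should feel rubbery, with no grittiness.

1. If it is stiff, give it another one to three days in 120 mM EDTA, pH 7.4, rotating at room temperature. Trim surplus bone, use 5 to 10 mL per cochlea and change it daily.
2. If it is soft but tears, suspect traction, since pulling the spiral ligament takes the basilar membrane with it. Bisect the cochlea under PBS with a fresh blade and isolate the hook as its own short piece. Cut away the lateral wall with fine spring scissors, holding only the modiolar side, and leave a thin rim of ligament.
3. If the epithelium crumbles or floats off, improve fixation. Promptly remove the stapes, open the round window and apex, gently perfuse 4% paraformaldehyde, and postfix for one to two hours.

In old or noise exposed animals, the basal organ of Corti may already have degenerated. Phalloidin will show a continuous scar or flat epithelium, whereas dissection leaves ragged edges.

If the hook still breaks, immunostain it with the ligament attached and trim just before mounting. Cryosections are the fallback, although you lose the surface view. Mount damaged pieces too, because you need their length for the frequency map.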